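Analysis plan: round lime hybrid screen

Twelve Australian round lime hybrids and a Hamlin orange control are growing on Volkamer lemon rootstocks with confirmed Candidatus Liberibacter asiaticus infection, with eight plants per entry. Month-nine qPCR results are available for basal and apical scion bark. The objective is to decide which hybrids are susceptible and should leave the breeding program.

No hybrid will be called susceptible on stem Ct alone, even if apical values match Hamlin, because stems probably receive bacteria from the rootstock and qPCR also detects dead cells.

Calls will rest on repeated leaf tests, leaves of healthy sweet orange 12 and 24 months after receiving apical budwood, and, last, regrowth sampled 30 days after cutting to 5 cm above the union. Reproducible leaf infection or control-like transmission will mean removal. Stem-positive hybrids passing all three tests, with Hamlin positive, will remain under monitoring as apparently resistant.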